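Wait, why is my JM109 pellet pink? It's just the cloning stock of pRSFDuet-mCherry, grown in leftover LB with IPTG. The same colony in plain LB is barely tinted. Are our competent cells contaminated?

Probably not. The pink is mCherry, and my best bet is leaky expression. Plain JM109 has no T7 RNA polymerase, but pRSFDuet has a very high copy number, and a little transcription by the host polymerase can make enough of this stable protein to color a pellet. IPTG releases LacI from the operators ahead of the gene, letting more of that transcription through, which fits the fainter tint in plain LB.

The other real possibility is that the cells are a DE3 strain, through a mix-up with JM109(DE3) or BL21(DE3). That also gives a tint without IPTG and more color with it, so suspect it if the induced pellet is vivid magenta. A stray environmental contaminant is unlikely to turn pink in response to IPTG.

The quickest way to settle it is colony PCR for the T7 RNA polymerase gene on your clone and the untransformed competent cells, with BL21(DE3) as a positive control. Without primers, put the plasmid into trusted DH5α and BL21(DE3), and grow them beside your clone in one batch of LB with 50 µg/mL kanamycin, with and without 0.5 mM IPTG. Compare equal amounts of cells after overnight growth. Pale pink like the DH5α means leak, while intense color and a heavy band near 27 kDa on a gel point to DE3. Patching on about 20 µg/mL nalidixic acid is another cheap check, since JM109 grows and BL21 doesn't, although it won't distinguish JM109(DE3).

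If it's just leak, carry on and miniprep from the plain LB culture. Keep IPTG out of cloning cultures, and add 0.5% glucose if you later clone something toxic. If it is DE3, the plasmid should still be fine, so retransform it into a verified cloning strain and remake the competent cells from a trusted stock.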